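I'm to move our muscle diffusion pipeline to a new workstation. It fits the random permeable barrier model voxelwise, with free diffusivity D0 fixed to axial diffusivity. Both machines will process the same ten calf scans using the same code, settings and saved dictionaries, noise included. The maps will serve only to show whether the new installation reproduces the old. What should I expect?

Random dictionaries could make two runs disagree, but both machines will read the same saved ones.

What catches my eye is the imposed parameter, since whatever is wrong with it must come out in the fitted ones. Axial diffusivity probably overshoots D0, which would push diameters down and permeabilities up. That would matter if anyone were going to treat these maps as measurements of muscle.

But I'm only asking whether two computers agree. To spoil that answer, the error would have to differ between them, and each gets exactly the same D0 for each scan. Any bias will be identical and will vanish on subtraction.

A correct installation should therefore match, apart from rounding effects. I'll leave D0 as it is, run both machines and subtract the maps.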